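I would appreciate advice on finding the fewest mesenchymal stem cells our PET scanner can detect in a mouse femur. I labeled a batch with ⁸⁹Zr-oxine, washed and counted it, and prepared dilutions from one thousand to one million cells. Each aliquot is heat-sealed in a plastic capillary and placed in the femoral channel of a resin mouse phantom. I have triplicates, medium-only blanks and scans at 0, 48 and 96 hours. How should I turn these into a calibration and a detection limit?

An ordinary calibration is right for this. In a living mouse, zirconium escaping from dying cells enters the blood and collects in bone, where it is mistaken for cells. That calls for deferoxamine before injection and throughout imaging. Your aliquots are sealed inside a resin phantom, however, so any released metal stays in its capillary. Each source still contains the activity you loaded, apart from decay, and no chelator is needed.

First, measure an aliquot in a calibrated counter and divide its activity by its cell count. Draw identical regions around all capillaries, and correct their activities to one reference time using the 78.4-hour half-life. Fit measured activity against the number of cells loaded, and check for linearity. Compare measured with known activity to obtain a recovery coefficient, since such narrow sources suffer partial-volume losses.

For each scan time, estimate the detection limit as 3.3 × the standard deviation of the blanks ÷ the calibration slope. Confirm that dilutions near this value are reliably detected. Report it as a phantom limit, together with activity per cell, scan duration and reconstruction settings.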